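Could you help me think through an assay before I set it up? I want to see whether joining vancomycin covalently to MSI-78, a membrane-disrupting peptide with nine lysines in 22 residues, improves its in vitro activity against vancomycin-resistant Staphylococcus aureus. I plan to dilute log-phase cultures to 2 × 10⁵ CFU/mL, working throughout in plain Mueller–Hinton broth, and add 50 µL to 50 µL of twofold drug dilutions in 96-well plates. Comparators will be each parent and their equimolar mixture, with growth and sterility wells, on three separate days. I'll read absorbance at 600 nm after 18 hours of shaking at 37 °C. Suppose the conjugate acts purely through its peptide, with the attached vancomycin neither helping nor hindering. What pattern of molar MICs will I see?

If the attached vancomycin is neutral, each mole of conjugate supplies one mole of equally active peptide. Resistant cells make D-Ala-D-Lac precursors, so free vancomycin should contribute little at the low micromolar concentrations where MSI-78 acts. Membrane damage does not restore that binding, making strong synergy in the mixture unlikely.

The main handling risk is that this cationic, amphipathic peptide sticks to tips and plates, especially tissue-culture-treated polystyrene. Roughly, a well holds a microgram near the MIC and its walls might take a few tenths, with further losses during serial dilution. That could raise MICs by about a dilution, but the conjugate carries the same sticky peptide. A false fourfold advantage would require very unequal losses, which is unlikely. Polypropylene plates and low-binding tips reduce the loss. Anionic broth components can also bind peptide, but should likewise affect all three peptide treatments similarly.

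The expected molar pattern is conjugate ≈ MSI-78 ≈ equimolar mixture, within one twofold dilution and roughly in the low micromolar range, with vancomycin alone considerably higher, typically tens to hundreds of micromolar. The mixture should be expressed as the concentration of each component, since summing them would artificially double its MIC.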